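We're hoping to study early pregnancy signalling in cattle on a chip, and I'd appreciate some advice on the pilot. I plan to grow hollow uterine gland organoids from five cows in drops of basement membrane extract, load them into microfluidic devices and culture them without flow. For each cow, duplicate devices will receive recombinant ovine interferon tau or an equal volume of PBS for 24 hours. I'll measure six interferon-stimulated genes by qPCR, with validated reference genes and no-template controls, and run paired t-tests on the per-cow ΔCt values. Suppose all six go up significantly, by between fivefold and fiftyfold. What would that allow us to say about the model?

I start with the loading, because hollow organoids can collapse or break when pushed through narrow channels. Could that produce this result? Treated and PBS devices undergo the same handling, so any injury-induced expression should appear in both. Damage would have to fall consistently on the interferon devices across five cows and raise all six genes at least fivefold, which is implausible when treatment is added after loading. Without flow, there is also no continuing shear. One effect might not cancel: rupture could give interferon access to the luminal surface and alter the size of the response. That would still be a real interferon response, although I would want images before attributing it to intact organoids.

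Then I ask what the interferon brings that PBS does not. A recombinant preparation may contain carrier protein or traces of endotoxin, and bovine endometrial cells can respond to endotoxin. But a purified preparation at a working dilution is unlikely to carry enough to drive a coordinated fivefold to fiftyfold rise in these genes. Ovine interferon tau is active on bovine type I interferon receptors, and this is just the pattern I would expect from it.

So I would conclude that bovine uterine gland organoids remain responsive in your device and mount a robust interferon-stimulated gene response to interferon tau within 24 hours of static culture. That is a successful pilot, reproducing one central component of early pregnancy signalling. I would keep the claim at that level, because other type I interferons induce the same genes, and intact organoids with inward-facing lumens receive the signal basally, whereas the conceptus delivers it from the uterine lumen. The result would justify moving on to flow, hormone priming or conceptus co-culture, without yet showing full pregnancy recognition or an advantage over ordinary drop culture.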